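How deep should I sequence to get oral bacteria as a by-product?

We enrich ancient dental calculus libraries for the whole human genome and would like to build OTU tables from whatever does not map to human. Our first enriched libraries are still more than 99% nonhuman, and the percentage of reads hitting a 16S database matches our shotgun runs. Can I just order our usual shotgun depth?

Your bacterial reads are molecules carried through a hybridization, washes and extra PCR intended for human DNA. They then face two tests: a permissive alignment that labels them 16S, and stricter OTU picking. After capture, the share passing the first can hold steady while the share of those passing the second roughly halves. The cause is unknown, and neither low human content nor longer human fragments protects you.

Budget about double your usual depth. To forecast usable reads, multiply the captured 16S count by your shotgun assignment rate, then by 0.5. For instance, 12,000 hits with a shotgun rate of 40% should give around 2,400 assigned reads.

The 0.5 is a provisional figure for single-round RNA-bait capture. Get your own by putting several libraries through one pipeline before and after enrichment and dividing the captured assignment rate by the shotgun rate. Look at duplicates before ordering, because capture can raise them enormously.

Finally, rarefy on assigned reads. Phylum proportions should resemble shotgun results, but genera, diversity and function each need their own validation.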